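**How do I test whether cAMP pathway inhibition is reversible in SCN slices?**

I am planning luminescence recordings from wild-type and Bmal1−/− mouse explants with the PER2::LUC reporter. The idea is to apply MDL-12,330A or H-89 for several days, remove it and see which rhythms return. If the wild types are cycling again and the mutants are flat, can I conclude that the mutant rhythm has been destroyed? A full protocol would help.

**Best answer**

No, that result is what you should expect partway through the experiment. After chronic treatment with either drug, wild-type explants recover immediately on washout, but Bmal1−/− explants usually restart only after a second one. The evidence is qualitative, so I cannot give you a percentage, but you should build both washouts into the protocol. A mutant that looks finished after one medium change can still restart.

1. Set up the slices on membrane inserts at 36 °C in 1.2 ml of recording medium with 0.1 mM luciferin. Include both genotypes and vehicle controls, and record baseline luminescence.
2. During a medium change, add 1 µM MDL-12,330A or 10 µM H-89. Leave the slices undisturbed for the whole treatment. Mutant rhythms disappear immediately, while wild-type rhythms damp with prolonged exposure.
3. Lift each membrane into a new dish of fresh, drug-free medium and continue recording. Do not let the wild types' recovery decide when you stop.
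4. Transfer every mutant that stays arrhythmic into another new dish of drug-free medium, and record again. This is the step that matters most to your conclusion. There is no established timing, so try three to seven days between washouts and a week afterward.
5. Fit the baseline and pick out repeated peaks individually. Even untreated mutants have widely varying intervals, averaging about 18 hours, so a test that demands a stable 24-hour period will miss real recovery.

The reason for the lag is unknown, and it may just be a matter of time. You do not have to resolve that, because washing again while you keep recording covers both the wash and the wait.

Reserve up to two weeks of recording after the drug comes off, and make your call on the flat mutants at the end of the week following their second washout.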